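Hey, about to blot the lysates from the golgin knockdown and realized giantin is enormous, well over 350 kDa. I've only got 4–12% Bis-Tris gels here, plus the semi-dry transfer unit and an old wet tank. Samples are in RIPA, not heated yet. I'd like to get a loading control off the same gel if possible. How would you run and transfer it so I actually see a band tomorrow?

Your gels will work. Use the wet tank overnight, since semi-dry transfer is inefficient at this size.

1. Heat 20–30 µg per lane in LDS buffer with 50 mM DTT at 70°C for 10 minutes. Boiling can aggregate giantin.
2. Run in MOPS at 150 V until the 40 kDa marker nears the bottom.
3. Keep the top of the gel, as giantin barely migrates.
4. Transfer to methanol-activated 0.45 µm PVDF at 30 V for 16 hours at 4°C, with 10% methanol and 0.02–0.05% SDS in the buffer.
5. Check with Ponceau, then cut near 180 kDa. Probe above for giantin and below for vinculin (about 120 kDa).

Include untreated lysate, and Coomassie-stain the gel afterwards. If large proteins remain, use 5% methanol next time.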